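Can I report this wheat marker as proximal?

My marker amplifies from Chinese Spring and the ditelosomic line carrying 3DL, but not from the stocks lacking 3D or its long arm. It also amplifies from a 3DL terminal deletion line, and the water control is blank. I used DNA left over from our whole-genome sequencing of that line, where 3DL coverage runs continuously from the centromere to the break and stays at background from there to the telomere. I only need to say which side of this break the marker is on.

Your coverage profile is the deciding detail, because it establishes what this very DNA contains along the whole arm. Yes, report the marker as proximal to the breakpoint.

A positive result from one deletion line can mislead when the line has been characterized only by banding. Such a chromosome may have picked up a small piece of its own distal end, so markers from near the telomere amplify and look proximal. With a stock like that, you would also require presence in independent lines broken farther out.

A retained piece would appear in your sequencing as an island of coverage beyond the break, wherever it had reattached. You have background all the way to the telomere, and the PCR used the same DNA, so additional deletion lines are unnecessary for this call. Your aneuploid controls already establish that the band comes from 3DL.

Write that the marker lies on 3DL between the centromere and this line's breakpoint. Give the breakpoint coordinate and assembly version, and include the coverage plot alongside the gel.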